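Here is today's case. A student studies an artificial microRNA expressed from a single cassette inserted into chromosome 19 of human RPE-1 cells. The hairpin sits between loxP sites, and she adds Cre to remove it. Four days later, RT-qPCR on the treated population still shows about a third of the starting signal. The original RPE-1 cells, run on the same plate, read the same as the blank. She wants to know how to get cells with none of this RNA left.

When a small RNA survives removal of its gene, you should ask whether something else makes it. Older human assemblies left out most ribosomal DNA, and some short microRNAs, including miR-1275 and miR-4466 on chromosome 6, also match those transcribed repeats. For such an RNA, you would search a complete assembly with the mature sequence and regard the hits as possibilities. Transcription doesn't establish who makes the finished molecule, and laboratories have reached different answers, so you would check by measuring it in your own deletion clones.

Now look at her plate. The original cells have their ribosomal repeats and all the rest of the genome, and they give no signal. The RNA arrived with the cassette. We know its source, and she can troubleshoot this like any other Cre experiment.

There are two ordinary explanations. Some cells may have escaped recombination, and RNA made before excision may still be around, since mature microRNAs can last for days. One early measurement on a mixed population cannot separate these.

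So first, she extracts DNA and runs PCRs for the intact cassette and the excised junction. If the intact form remains, excision was incomplete, and she repeats the Cre delivery or enriches for cells that received it.

Second, she keeps the culture growing and samples RNA over the next couple of weeks. Leftover molecules should decay and be diluted by division, whereas cells that kept the cassette will hold the signal at a plateau.

Third, she isolates single cells, expands them, confirms that the intact cassette is absent and sequences the junction.

Fourth, she measures the mature RNA in those clones, using untreated cassette cells as the positive control and the original line as the negative. A stable small RNA checks the input. She should expect properly excised clones to match the negative, and those are the ones she keeps.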